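**Planning time for negative results**

A hasty reader would take weak MEM154 staining to mean that an engineered cell line lacks the V variant of the receptor CD16A. The antibody identifies that variant well on donor cells, but lines carrying it can stain poorly, probably because they have far fewer receptors.

Likewise, embryonic neurons scattered evenly across stripes of a guidance protein seem unresponsive when their neighbours avoid those stripes. With about fivefold more protein, they accumulate there. Each test is adequate for one target and too weak for another.

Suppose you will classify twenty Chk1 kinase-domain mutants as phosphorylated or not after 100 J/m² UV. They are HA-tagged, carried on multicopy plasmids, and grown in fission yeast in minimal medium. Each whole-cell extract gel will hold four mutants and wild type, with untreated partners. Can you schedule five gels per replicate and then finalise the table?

Wild type corresponds to the donor cells and the repelled neurons. A mutant with little phosphorylated protein corresponds to the overlooked targets, especially as multicopy expression reduces the fraction that shifts. The table would overstate the number of complete defects. An absent shift cannot justify "no", however good the wild-type lane, so schedule a second round. Unlike the stripe assay, it needs a better readout of the same stimulus.

1. Enter clear induced shifts as positive.
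2. For all other mutants, immunoprecipitate from 10 mg each of untreated and irradiated extract. Include wild type, S345A and vector.
3. Divide each eluate between phospho-S345 and anti-tag blots.
4. Enter any reproducible induced phospho-band as positive.
5. Enter "no detectable S345 phosphorylation" only if the band is absent, recovery resembles wild type, and all controls behave.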